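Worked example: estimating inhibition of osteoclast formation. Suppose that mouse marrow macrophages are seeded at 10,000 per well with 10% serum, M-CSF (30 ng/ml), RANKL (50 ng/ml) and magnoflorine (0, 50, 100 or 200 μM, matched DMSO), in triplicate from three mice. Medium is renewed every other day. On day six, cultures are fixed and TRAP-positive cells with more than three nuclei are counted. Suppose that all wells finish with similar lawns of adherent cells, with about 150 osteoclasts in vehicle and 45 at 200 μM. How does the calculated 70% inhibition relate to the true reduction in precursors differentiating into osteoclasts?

The calculation, 1 − 45/150, gives 70%, provided that nothing else selectively removes or hides osteoclasts. DMSO can affect differentiation, but it is matched. Serum may bind magnoflorine, which changes potency without distorting the count. Plastic, cytokines, medium changes and fixation are shared, and washing removes free compound before TRAP staining, making interference unlikely.

Six days at 200 μM could also kill precursors. Explaining the result this way would require substantial depletion, although perhaps less than 70%, because fusion depends on density. Such losses should leave visibly thinner cultures. Regrowth under M-CSF could conceal mild toxicity, but similar final lawns argue against killing as the main cause.

The counting rule matters slightly more, since each osteoclast represents several precursors. If treated osteoclasts averaged six nuclei against eight in vehicle, for illustration, precursor incorporation would fall by about 78%. Erasing the effect would require treated cells to contain over three times as many nuclei, which is unlikely and would be conspicuous.

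The calculated 70% is therefore a fair estimate of the true reduction in osteoclast formation, and may modestly understate the fall in precursors incorporated if the remaining osteoclasts are smaller. It does not distinguish reduced commitment from reduced fusion.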